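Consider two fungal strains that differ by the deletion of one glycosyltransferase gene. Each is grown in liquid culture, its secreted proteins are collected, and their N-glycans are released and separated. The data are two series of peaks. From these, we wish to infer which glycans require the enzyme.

Write the signal at any position as S = B + C + P, where B comes from the broth, C is fungal glycan made without the enzyme, and P is the enzyme's product. Ignoring indirect effects, parent minus mutant equals P.

Now P requires both an active enzyme and its expression. Choosing a defined medium removes B, but may also remove P. Thus wild-type *Aspergillus fumigatus* has detectable Och1 products in Sabouraud broth and none in minimal medium, probably because expression differs.

The design follows from these terms. To give P a chance to appear, grow both strains in both media. To hold B constant, use a single batch of each, and measure B by processing it uninoculated. To separate expression from activity, include the mutant complemented under a constitutive promoter.

A product peak must then occur in the parent and complemented strain, but in neither mutant nor blank. Peaks confined to the constitutive strain imply a working enzyme that the parent probably leaves unexpressed, so try further media. If all strains match, check expression and consider redundancy.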